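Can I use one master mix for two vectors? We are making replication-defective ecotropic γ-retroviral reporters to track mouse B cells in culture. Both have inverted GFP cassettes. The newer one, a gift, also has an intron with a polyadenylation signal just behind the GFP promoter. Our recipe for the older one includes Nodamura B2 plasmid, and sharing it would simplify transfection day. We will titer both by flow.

Make two mixes, and put B2 only in the older vector's.

That vector produces opposing transcripts, so B2 helps by dampening the response to double-stranded RNA. In the newer design, assuming the intron is genome-sense and the signal antisense, the GFP transcript ends before a long duplex can form. With its job already done, B2 can pull titer down. A shared mix could therefore handicap your better construct.

Give the newer transfer plasmid only packaging and envelope plasmids. Its producers should barely glow, while transduced cells should match the older vector's brightness because the intron is spliced out before packaging. From wells under 20% GFP-positive, calculate TU/mL as fraction positive × cells seeded ÷ mL added.

The penalty rests on limited evidence and its mechanism is unsettled. You can measure it with three or more paired preparations containing either B2 or equal empty plasmid. If titer is poor even without B2, check for competing splice sites around the packaging signal.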